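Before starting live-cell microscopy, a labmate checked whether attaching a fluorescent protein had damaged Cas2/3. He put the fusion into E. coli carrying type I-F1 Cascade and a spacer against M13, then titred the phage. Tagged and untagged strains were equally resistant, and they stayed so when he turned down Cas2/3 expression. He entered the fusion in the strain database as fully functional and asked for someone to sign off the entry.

I cannot approve this yet, because the resistance may owe nothing to the fusion. Cascade binding can be enough to stop M13 plaques. Turning down Cas2/3 does not make the test more sensitive if the protein was never needed. That behaviour is known from just one system, so he should check his own by titring on cells with Cascade and the spacer only.

To validate the tag, he should transform that strain and the tagged and untagged strains with a multicopy plasmid containing the complete matching target and its PAM. Parallel aliquots get a non-target plasmid. After plating dilutions with inducer and selection for all plasmids, he should express interference as the non-target to target ratio of colonies per microgram, repeating independently at least three times.

Cascade will remove some colonies on its own. The fusion passes if it resembles untagged Cas2/3 and both stand well clear of that background, allowing for scatter. If it sits at the Cascade level, it has shown no activity. ATP-dependent degradation by the purified fusion, with Cascade, would provide direct confirmation.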